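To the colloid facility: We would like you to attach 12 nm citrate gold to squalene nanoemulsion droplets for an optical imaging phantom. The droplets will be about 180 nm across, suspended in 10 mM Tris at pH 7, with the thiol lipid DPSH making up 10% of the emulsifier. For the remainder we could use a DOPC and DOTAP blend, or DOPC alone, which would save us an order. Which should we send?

Whichever you choose, one suspended object has to touch another before sulfur can bind to metal. In a buffer this weak, their electrical double layers overlap first, and if both carry the same charge the encounter usually ends there.

DOPC has no net charge to offset the phosphate on DPSH, so droplets coated with just those two will probably repel the anionic gold. Your phantom would then contain plain droplets in a gold suspension, and its signal could be mistaken for that of coated ones. This failure is established for liposomes. For an emulsion it is a suspicion, which we can test by measuring zeta potential and looking for free gold after a small trial mixing.

Please send the blend. On liposomes, thiols alone do not dependably secure citrate gold, and the cure is to make the surface positive in advance. Start from the liposome proportions of 65:25:10 DOPC:DOTAP:DPSH by mass. We will confirm that the droplets are positive in Tris, add them to stirring colloid at several ratios, and allow two hours. Successful coating should give a modest size increase and a lower zeta potential, with no separate gold or aggregate peak. If you intend to call the attachment covalent, also send a batch without DPSH, because DOTAP can hold gold by itself.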